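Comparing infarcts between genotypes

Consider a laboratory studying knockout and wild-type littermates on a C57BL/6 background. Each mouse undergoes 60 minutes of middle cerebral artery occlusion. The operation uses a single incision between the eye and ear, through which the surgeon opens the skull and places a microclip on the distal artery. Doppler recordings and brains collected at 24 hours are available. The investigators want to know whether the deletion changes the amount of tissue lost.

Before comparing volumes, consider whether the operation could have injured a second vascular territory. This happens in filament surgery when the common carotid is closed. Roughly half of C57BL/6 mice rely on that vessel to feed the posterior cerebral artery, and closing it can add enough hippocampal and thalamic damage to double the lesion. A long filament coating can obstruct the same supply. The remedy in that setting combines an open carotid, a short coating, and a temporary pterygopalatine tie.

Here, the only incision is on the side of the head. The carotid is untouched, nothing enters the vessels, and the clip lies well beyond the posterior artery's origin. Posterior flow is therefore preserved whether or not a mouse has a basilar connection. The standard analysis applies.

1. Code the brains and recordings so that the assessor does not know the genotypes.
2. Confirm occlusion and reperfusion from each trace, using criteria established for the distal clip model.
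3. Cut evenly spaced coronal sections through the whole cerebrum and stain them to distinguish living from infarcted tissue.
4. Outline the contralateral hemisphere and the surviving ipsilateral tissue. Sum each set of areas and multiply by section spacing to obtain volumes.
5. Calculate the edema-corrected percentage as 100 × (contralateral volume − surviving ipsilateral volume) / contralateral volume.
6. Report the difference between genotypes with a confidence interval, treating each mouse as one observation and listing all deaths and exclusions.

The lesions should be mainly cortical, and a difference between groups can be read as a difference in middle cerebral territory injury. Laboratories disagree about how often posterior damage complicates filament surgery, so anyone adopting that model should check their own posterior sections. The present comparison needs no adjustment for it.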